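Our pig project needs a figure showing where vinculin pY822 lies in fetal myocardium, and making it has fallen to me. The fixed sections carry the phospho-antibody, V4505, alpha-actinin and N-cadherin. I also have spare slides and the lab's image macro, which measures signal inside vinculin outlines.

Those outlines could discard real signal. In fixed developing mouse heart, V4505 misses the cytoplasmic puncta holding most pY822, possibly because of altered conformation. Pig may differ, so I will check. I will measure background-subtracted pY822 throughout alpha-actinin-positive cells, then divide its mean at N-cadherin junctions by its cytoplasmic mean. Lacking Y822F tissue, I will use two weaker tests, asking whether phosphatase erases any puncta and whether a second phospho-antibody reproduces them. I will not reject a spot just because V4505 leaves it dark.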